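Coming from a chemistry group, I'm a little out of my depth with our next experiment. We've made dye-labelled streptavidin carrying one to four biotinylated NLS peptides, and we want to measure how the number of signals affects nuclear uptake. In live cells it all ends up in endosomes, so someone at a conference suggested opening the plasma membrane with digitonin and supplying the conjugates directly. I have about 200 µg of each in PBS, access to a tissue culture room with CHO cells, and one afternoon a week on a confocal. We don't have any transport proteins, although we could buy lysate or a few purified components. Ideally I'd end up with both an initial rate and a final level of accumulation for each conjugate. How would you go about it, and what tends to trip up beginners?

Digitonin suits this well. I'd use commercial rabbit reticulocyte lysate, which supplies importins and Ran, assuming your peptides are classical NLSs.

- Grow CHO cells to about 70% confluence in polylysine-coated, glass-bottomed chambers.
- Make transport buffer: 20 mM HEPES pH 7.3, 110 mM potassium acetate, 2 mM magnesium acetate, 1 mM EGTA, and fresh 2 mM DTT and protease inhibitors. Omit DTT if your linkers contain disulfides. Dialyse the lysate against this and freeze aliquots.
- Rinse the cells, treat with 40 µg/mL digitonin for five minutes on ice, and immediately wash three times.
- Add 50% lysate containing 200 nM conjugate, 1 mM ATP, 0.2 mM GTP, 5 mM creatine phosphate and 20 U/mL creatine kinase. A 100 µL reaction uses roughly 1 µg of conjugate, so you have plenty.
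- Image every 15 to 30 seconds initially, then every few minutes for 30 to 60 minutes, at a constant room temperature.

Take the early slope of nuclear intensity as your rate and the plateau as your final level, dividing both by the surrounding solution's fluorescence to correct for labelling differences. If uptake is still rising, report it as a fixed-time value. Aim for 30 nuclei per conjugate on each of three days.

Spend your first afternoon titrating digitonin from 10 to 50 µg/mL, since overdoing it is the classic mistake. Include a differently coloured 70 kDa dextran, which should enter the cytoplasm but stay out of nuclei. Use biotin-blocked streptavidin without NLS, and a mix with apyrase replacing the energy components, as negative controls. Spin conjugates before use, never let cells dry, and avoid saturating the detector. If conjugates stick to the cytoplasm, 0.01% Triton X-100 in all the mixes may help, provided nuclei still exclude the dextran throughout the run.

Finally, check your valencies. Mixing peptide with ordinary streptavidin gives a distribution of occupancies, so unless you purified defined species, you are comparing averages. Remove free peptide too, because it competes for importins.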